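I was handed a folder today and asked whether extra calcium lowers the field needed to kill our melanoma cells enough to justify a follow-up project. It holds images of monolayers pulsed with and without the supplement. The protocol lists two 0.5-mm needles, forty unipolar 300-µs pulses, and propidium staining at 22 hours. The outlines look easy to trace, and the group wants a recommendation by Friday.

I need a rerun with a 1.2-mm cathode and staining at 2–4 hours. Gas on the thin cathode could have shifted the field unpredictably, and by 22 hours shedding and regrowth could have shrunk the lesions, inflating each group's threshold differently. I'll locate the border beside the thin anode, at right angles to the needle pair, multiply its simulated field per volt by my voltage, and then compare groups. Other labs report mixed results, so I'll watch for bubbles myself and stain spare wells through 24 hours to check the timing in both media.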